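A spore researcher would reasonably take strong ultraviolet absorbance in a boiled extract to mean plenty of dipicolinic acid. From my reading, mutants with next to none can absorb strongly too, through material nobody has identified. Each preparation needs its own unboiled control, and a more specific assay.

I've also been reading about lamp-lit brain slices, where recordings with the supposedly stable voltage indicator Archon1 can dim rapidly. Possibly it's the tissue's natural fluorescence dying away, which unlabelled slices should help to reveal. Both times, a total is being read as though it had one contributor. On to my own job.

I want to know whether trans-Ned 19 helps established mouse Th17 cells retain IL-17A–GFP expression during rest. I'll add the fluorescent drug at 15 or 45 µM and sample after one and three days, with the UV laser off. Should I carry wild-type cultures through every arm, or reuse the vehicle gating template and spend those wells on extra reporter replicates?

My green total could have two contributors as well, one of them absent from the reference. The drug is my equivalent of the spores' extra absorber, and the slices remind me that background needn't hold still over time. Cells that have lost their GFP could stay above the template's gate, and I'd announce retention that never happened. Extra replicates would simply agree with one another.

Turning off UV doesn't reliably keep trans-Ned 19 out of the GFP channel, so the wild-type cultures get the wells. I'll polarise, rest, dose and wash them alongside the reporters. On each sampling day, vehicle, 15 and 45 µM will each get a gate at the 99.5th percentile of their own wild-type cells, applied only to the matching reporter culture.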